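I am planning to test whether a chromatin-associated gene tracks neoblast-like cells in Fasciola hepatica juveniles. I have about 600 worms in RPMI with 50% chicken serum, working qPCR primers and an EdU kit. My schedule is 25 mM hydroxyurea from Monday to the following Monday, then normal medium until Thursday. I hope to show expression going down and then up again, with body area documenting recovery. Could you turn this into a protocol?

Change your pass criterion first: the gene should follow measured proliferation, even if that means staying low on Thursday. By then your worms may be about a fifth larger than at washout, yet EdU-positive nuclei will probably be just as scarce. Insisting on an upturn could make you discard a real neoblast gene.

1. Divide the worms into treated and untreated groups, with replicate wells of each for the second Monday and for Thursday. Supply fresh hydroxyurea daily, since it is unstable in solution.
2. At each harvest, take worms for RNA and separate worms given 500 µM EdU for the preceding 24 hours. Keep labelling identical between groups. Continuous labelling would include daughter cells and obscure what is dividing now.
3. Run nanos and argonaute beside your gene. For each transcript and for EdU, calculate the treated value divided by the same day's untreated value. Use the marker ratios as your benchmark, as mRNA need not drop as far as the counts.
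4. Advance the gene if it falls with the markers and is still low on Thursday while they and EdU are low. If it rises without them, suspect general growth or relief from drug stress. If proliferation does return, your gene should return as well.
5. For a down-and-up figure, run a pilot with lower doses, shorter treatments and longer washouts. Pick the mildest treatment that suppresses labelling, and confirm that labelling comes back before requiring the transcript to do so. Growth inhibition appears from around 10 mM, but nobody should assume reversibility there.
6. Keep another group without serum for seven days. Expect roughly a fifth of the usual labelled nuclei and lower marker expression, and see whether your gene falls too. Finish with in situ co-localisation.

The warning rests on thin evidence from this regimen alone, and the transcript prediction comes from cell counts. Cell death is possible but unproven. Your Thursday pulse will show whether your worms have restarted.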